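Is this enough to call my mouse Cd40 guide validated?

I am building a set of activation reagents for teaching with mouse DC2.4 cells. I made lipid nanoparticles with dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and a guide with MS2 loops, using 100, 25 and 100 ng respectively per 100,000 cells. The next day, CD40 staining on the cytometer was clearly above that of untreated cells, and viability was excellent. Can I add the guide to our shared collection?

Not yet, because a dead guide might give the same picture. MS2-p65-HSF1 (MPH) has no DNA-binding domain, but when plentiful it can still turn on a promoter without a targeting guide. Good viability does not exclude this.

Your 25 ng looks sparing, yet it is about forty times a sensible starting amount. Aim for a dCas9-VP64 : MPH : guide mass ratio near 0.8 : 0.00625 : 1.

Put each RNA in its own particles. Keep dCas9-VP64 at 80 ng and guide at 100 ng, and try MPH at 100, 25, 6, 2, 0.6, 0.1 and 0 ng. Run that whole row again with a scrambled MS2-loop guide. Simply using less of your current mix would preserve the imbalance.

For each pair, take the CD40-positive percentage with your guide minus the scrambled percentage. Keep the smallest MPH amount that gets close to the widest gap with scrambled near baseline. Then package all three together, titrate the total and check scrambled once more.

The suggested ratio rests on limited evidence from human T cell lines, so let your own curves decide.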